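Slow loss of radioactive zinc from bacteria looks like weak export. Yet the unlabelled zinc added as a chase can itself slow that loss in a sensitive strain, possibly by inhibiting cells or diluting the tracer.

Likewise, nematodes lacking lin-42 make adult skin ridges early, but certain fluorescent markers nearly erase the defect, possibly by soaking up a needed factor. Marked normal worms give no warning. Both tools have effects that depend on genotype.

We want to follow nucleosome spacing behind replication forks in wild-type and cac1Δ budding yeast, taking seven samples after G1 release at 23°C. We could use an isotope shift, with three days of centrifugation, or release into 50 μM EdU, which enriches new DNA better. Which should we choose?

Again, one labelling procedure must suit two genotypes, and one may react differently.

- Tool: zinc chase, marker, EdU.
- Susceptible partner: sensitive bacterium, lin-42 worm, cac1Δ.
- False reading: weak export, normal development, exaggerated maturation delay.

That exaggerated delay is a risk inferred from qualitative evidence on replication: for unknown reasons, EdU that wild type tolerates can trigger the checkpoint and badly disrupt S phase in cac1Δ. Lowering the dose helps with zinc but is unvalidated here.

Choose isotopes for both strains, accepting about 6-fold enrichment instead of 20-fold. Make their DNA uniformly heavy with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, release from G1 into light medium, digest with MNase, and recover replicated heavy-light fragments from CsCl gradients.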